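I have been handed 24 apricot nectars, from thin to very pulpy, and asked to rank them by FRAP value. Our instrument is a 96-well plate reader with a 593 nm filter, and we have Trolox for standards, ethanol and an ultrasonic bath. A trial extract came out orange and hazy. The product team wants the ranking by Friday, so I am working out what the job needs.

Haze scatters light in a well just as it does in a cuvette, so the solids must go. My main decision is when. If I remove them first, I may discard reactive material that sonication has not released. That could cost a tenth to a third of the FRAP value, and unequal losses could scramble my ranking. A hard spin would discard the particles too. I will therefore develop the colour with the pulp present, in tubes, and use the plate only for reading.

1. I will sonicate one volume of nectar with four volumes of ethanol for 30 minutes.
2. I will resuspend each extract before every dilution and transfer, so each aliquot gets its share of solids.
3. I will run the full FRAP incubation on the hazy aliquots. Filtering is slow, so I will stagger small batches to keep reaction times equal.
4. I will pass each reacted mixture through 0.22 μm Nylon 66, load equal volumes into wells and read promptly.
5. I will handle standards and reagent blanks identically. Trolox equivalents are then dilution factor × (blank-corrected absorbance − intercept) / slope.

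The evidence for this order is narrow, so I need checks on apricot. Reacted standards, filtered and unfiltered, will show whether the membrane binds dye. A filtered sample blank without colour reagent will reveal the nectar's own absorbance, and two dilutions should agree.

I will also split several extracts, including the thinnest and pulpiest, and calculate the shortfall as 100 × (1 − result clarified before / result clarified after). Neither tight replicates nor recovery of a Trolox spike would expose this loss. If it is negligible, I can clarify first. If Friday forces that shortcut anyway, I will spin everything at low speed, filter, and label the ranking as applying to the clarified fraction.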